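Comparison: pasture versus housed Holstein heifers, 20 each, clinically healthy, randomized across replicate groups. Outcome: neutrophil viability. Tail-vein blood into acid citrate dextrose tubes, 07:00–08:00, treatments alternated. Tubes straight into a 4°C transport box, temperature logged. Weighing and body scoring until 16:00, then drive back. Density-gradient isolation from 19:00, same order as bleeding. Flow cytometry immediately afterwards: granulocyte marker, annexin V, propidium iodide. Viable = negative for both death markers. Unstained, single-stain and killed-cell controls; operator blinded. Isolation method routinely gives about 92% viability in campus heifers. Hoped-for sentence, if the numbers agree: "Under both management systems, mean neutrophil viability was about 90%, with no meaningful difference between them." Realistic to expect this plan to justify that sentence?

Randomization, alternated bleeding and matched processing order protect the comparison from handling bias, while blinding and the staining controls support the gating. Citrate could interfere with calcium-dependent annexin binding, but washing during isolation should remove it.

The harder issue is what happens before staining. Every sample spends at least eleven hours as chilled whole blood. Neutrophils are short-lived, and although cooling slows apoptosis, prolonged chilling followed by rewarming can injure them, promote clumping and alter their density. The temperature log documents this exposure without showing that it is harmless. Nothing stated indicates that the 92% campus figure was obtained after a comparable delay, so it cannot be assumed to apply.

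A neutrophil damaged in the box then has several possible fates. It may reach the cytometer and stain positive, pulling viability below 90%. It may instead disintegrate, stick in a clump or settle in a discarded gradient fraction, in which case it disappears from the denominator. The surviving preparation could then read 90% despite substantial loss. The killed-cell control shows that death can be detected, but not that dying cells are recovered.

Equal treatment of the groups does not rescue the claim. Shared storage damage would distort both means, and selective recovery of healthy cells could erase a real management difference. The size of these effects is unknown, but even the hoped-for numbers would describe only the cells recovered after a day's storage.

I would therefore not expect this plan to justify the sentence. Send the blood to the laboratory as soon as bleeding ends, or bleed just before departure, aiming to begin isolation within about two hours. Count neutrophils before and after isolation to expose selective loss, and claim no meaningful difference only if the confidence interval, allowing for replicate groups, falls within a margin chosen beforehand.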